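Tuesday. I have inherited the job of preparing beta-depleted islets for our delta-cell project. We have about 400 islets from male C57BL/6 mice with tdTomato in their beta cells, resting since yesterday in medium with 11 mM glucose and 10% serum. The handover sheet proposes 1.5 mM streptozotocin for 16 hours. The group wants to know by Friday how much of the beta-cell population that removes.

My first thought is that delta cells should be safe, since uptake depends on GLUT2. But an entry route cannot tell me who survives inside an injured islet. At 1.5 mM I should expect almost everything to die, whereas about 1 mM should spare the non-beta cells. Switching to cytokines would not guarantee selectivity either, as they kill on both sides.

That window is only thinly documented, so I will split the islets among vehicle, 0.5, 1.0 and 1.5 mM, dissolving the drug just before use. After 16 hours I will photograph them for disintegration, trypsinize them, and add back the medium with its shed cells.

On the cytometer I need a viability dye that outshines autofluorescence, and three bins: live red, live non-red and dead. Dead cells lose tdTomato, so I cannot type them. Survival for each live bin is its share of all three bins divided by its share in vehicle, with beads to check recovery.

I will hand over a dose only if red survival drops while non-red survival stays near one. If both drop, I will reduce it.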